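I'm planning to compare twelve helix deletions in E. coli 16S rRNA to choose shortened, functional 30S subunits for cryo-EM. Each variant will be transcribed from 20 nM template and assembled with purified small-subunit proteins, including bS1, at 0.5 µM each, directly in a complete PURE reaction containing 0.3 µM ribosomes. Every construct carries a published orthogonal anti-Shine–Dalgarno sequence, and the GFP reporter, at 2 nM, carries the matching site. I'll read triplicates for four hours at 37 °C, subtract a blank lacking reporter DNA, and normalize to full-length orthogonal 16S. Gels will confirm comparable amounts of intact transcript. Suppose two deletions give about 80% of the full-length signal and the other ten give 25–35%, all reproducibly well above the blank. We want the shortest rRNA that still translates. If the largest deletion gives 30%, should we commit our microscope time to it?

Ten different deletions all landing between 25 and 35% deserve a closer look. Removing different helices should damage assembly and decoding to different degrees, and I would expect some to abolish activity. Such a narrow band suggests a signal that all the reactions share. Your gels make unequal or degraded transcripts an unlikely explanation, and reproducible readings above the blank exclude reader noise and reagent fluorescence. The GFP is real, but which ribosomes made it?

Every well contains 0.3 µM ordinary ribosomes. You need their 50S subunits, but they bring fully active native 30S subunits too. An orthogonal binding site reduces initiation by those subunits without necessarily eliminating it, and its published selectivity need not carry over to PURE, where there is no pool of cellular messages competing for them. Results there are mixed, with some labs seeing appreciable leak and others none. Meanwhile, subunits assembled from fresh, unmodified rRNA tend to be inefficient. Even weak initiation by the native population could therefore be a substantial fraction of your full-length signal.

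Your blank cannot reveal this, because without reporter DNA neither population makes GFP. If native ribosomes contribute 30%, your two best deletions really retain about 70% of full-length activity, while the largest retains none. Choosing the shortest construct above the blank would then select the biggest deletion whether or not it worked, and you could spend your session imaging misassembled particles.

The comparison you need keeps the reporter and all the added proteins, but uses an orthogonal 16S carrying a lethal decoding-site mutation. That preserves the transcriptional load and protein binding, both of which simply omitting the template would change. Run it in triplicate beside the largest deletion and full-length 16S.

I would not commit the microscope time on 30%. I think it is more likely background than residual function, although these data cannot settle that. Unless the largest deletion clearly and reproducibly exceeds the inactive control, take the shorter of the two 80% constructs forward.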